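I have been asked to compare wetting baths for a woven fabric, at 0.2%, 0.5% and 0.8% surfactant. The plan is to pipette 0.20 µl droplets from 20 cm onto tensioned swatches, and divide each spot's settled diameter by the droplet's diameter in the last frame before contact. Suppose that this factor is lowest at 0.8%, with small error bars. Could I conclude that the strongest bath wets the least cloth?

I would be reading a quotient as though only its upper half could differ between conditions. If the lower half increases, the quotient drops just the same, and can do so very reproducibly. I recall a plant hormone sensor read as one fluorescent protein relative to another. Its ratio dips at the centre of the shoot tip even in a version that the hormone cannot degrade. The cause is unknown, so all I can borrow is the warning that a repeatable dip may belong to the baseline.

My baseline is the falling droplet's apparent size. In leaf-spray tests, pipetted droplets sometimes contain bubbles, increasingly often as surfactant is added, and the extra girth can lower the factor even as the wetted patch expands. I can only suspect this for my baths, but it could make me reject the most effective one.

So the conclusion would not follow. I will look for bubbles and compare imaged diameters with the 0.726 mm expected from 0.20 µl, using surfactant-free droplets to judge normal scatter. If droplets are oversized without visible air, I will weigh a batch to check delivery. Then I will rank the baths by directly measured spot area at equal liquid volume and elapsed time, taking any normalising diameter from that volume.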